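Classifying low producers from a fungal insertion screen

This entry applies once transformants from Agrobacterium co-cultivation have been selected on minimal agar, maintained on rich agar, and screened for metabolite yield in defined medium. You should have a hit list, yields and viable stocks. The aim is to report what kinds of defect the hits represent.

1. Isolate single spores on rich agar and exclude bacterial contamination. Surviving selection does not prove nutritional independence, since surrounding hyphae and bacteria may have supplied nutrients.
2. Wash the spores, because carryover hides requirements.
3. Spot equal numbers separately on rich, antibiotic-free selection and screening media. Compare with the parent after a week to reveal weak growth.
4. Supplement strains that thrive only on rich agar with pooled, then individual, nutrients. Rescue establishes the requirement.
5. Count auxotrophs separately, because yield screens concentrate them even when the collection contains few.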